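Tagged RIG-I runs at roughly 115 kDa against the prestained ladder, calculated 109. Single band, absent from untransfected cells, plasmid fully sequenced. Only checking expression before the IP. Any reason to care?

No, that's fine, so go ahead with the IP. A 6 kDa difference is about 5%, well within the normal error of SDS-PAGE. Prestained markers are only approximate, their apparent sizes shift with the gel and buffer system, and charged tags such as FLAG can slow a protein a little further. A single band that is absent from untransfected cells, from a fully sequenced plasmid, is all you need from an expression check.

When you do the IP, keep 2 to 5% of the input and an equivalent amount of the unbound fraction to run beside the eluate, so you can see how much bait you captured. If you have any of today's lysate left, freeze it as a positive control for that blot.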